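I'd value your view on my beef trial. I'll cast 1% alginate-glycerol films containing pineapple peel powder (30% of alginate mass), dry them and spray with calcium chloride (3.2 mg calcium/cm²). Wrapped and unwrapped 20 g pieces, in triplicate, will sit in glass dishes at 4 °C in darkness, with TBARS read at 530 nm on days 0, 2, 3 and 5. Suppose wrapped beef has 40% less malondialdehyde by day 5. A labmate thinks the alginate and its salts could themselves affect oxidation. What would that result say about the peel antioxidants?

It would show that the complete wrap lowers TBARS, but it wouldn't tell you whether the peel antioxidants contributed. Your labmate is right.

I'm asking myself what differs between your two groups, and it's the peel, alginate, glycerol, calcium chloride and a physical covering, all at once. Could the film alone plausibly give a 40% drop? I think it could. Lipid oxidation needs oxygen, and a clinging alginate layer slows its arrival at the meat surface, even though the barrier weakens when wet. It also limits surface drying, and alginate can bind some of the iron that drives oxidation. Pieces of only 20 g have plenty of surface for those effects to act on.

Then there's the salt. If a piece takes roughly 40 cm² of film, that's about 130 mg of calcium, with its accompanying chloride. Much of the calcium will stay in the film, but the amount is hardly a trace, and salt entering the meat could promote oxidation. So the carrier might push either way, mimicking a peel effect or hiding part of one, and I can't subtract it by reasoning.

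I'd add a third group wrapped in peel-free film, matched for thickness, drying and calcium spray, using the same beef and sampling days. If the peel film gives lower TBARS than that blank, you can credit the difference to adding peel. If the two match, the wrapping explains your 40%.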